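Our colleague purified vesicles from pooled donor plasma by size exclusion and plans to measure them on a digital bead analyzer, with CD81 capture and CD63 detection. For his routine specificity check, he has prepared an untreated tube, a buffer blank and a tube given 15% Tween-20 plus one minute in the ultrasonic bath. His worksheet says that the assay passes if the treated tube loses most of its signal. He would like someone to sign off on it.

Replace the treated tube with one sonicated for about 20 minutes without any detergent. As written, the check could fail a perfectly good assay. The beads register anything bearing both CD81 and CD63, and mild disruption probably turns one vesicle into several pieces that qualify. With 15% Tween-20, the reading may approach three times its starting value, and a minute in the bath cannot be trusted to separate the markers.

He should divide one preparation into matched aliquots and keep them cool during sonication to protect the proteins. Since baths vary, his first run should cover 0, 5, 10, 20 and 30 minutes. He should assay equal vesicle inputs with a blank and use average enzymes per bead to calculate:

Remaining fraction = (treated − blank)/(untreated − blank)

The worksheet should then specify the shortest time at which the signal flattens near the blank. If possible, he should also run single-protein assays for both antigens, since ruined epitopes would produce the same drop.

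His Tween-20 may still be useful for boosting weak samples. For that purpose, he should titrate from 0 to 15%, as going higher may add nothing. The untreated sample should be quantifiable but below about one-fifth of the upper limit, and the treated sample should be run at the same input and at a further three- to fourfold dilution. Detergent-matched blanks and recombinant protein curves will reveal effects on the assay chemistry. Vesicle calibrators need the same treatment as samples, or concentrations will be inflated.

He should not reuse disruption as a negative control in single-protein assays, where the target persists and exposed cargo can read severalfold higher.

These expectations rest on little data, and fragmentation is an inference. He should verify them on his pool and again for other markers, sources or unpurified plasma. They do not predict what Triton X-100 would do.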